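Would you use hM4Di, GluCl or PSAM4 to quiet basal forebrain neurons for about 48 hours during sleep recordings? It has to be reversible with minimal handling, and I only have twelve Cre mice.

I'd use hM4Di with ligand in the drinking water. With only twelve mice, a single well-established virus and a quick washout for crossover comparisons count for a lot. I'd rank the options this way:

1. With hM4Di, start CNO at about 5 mg/kg/day, roughly 0.03 mg/ml, in light-protected bottles changed at dark onset. Inhibition may dip in daytime, when mice drink less, or fade with desensitisation.
2. GluCl is better if uninterrupted suppression matters more than a prompt finish. One ivermectin injection at 5 mg/kg i.p. acts for days, but you need both subunits in each cell and about two weeks between sessions. The dose window appears narrow: 2.5 mg/kg may do nothing, while 10 mg/kg can itself increase wake and reduce NREM and REM. Check that your dose silences the cells and leaves control sleep alone.
3. PSAM4 offers one virus and oral varenicline, but it has excited some neuronal types, and varenicline can affect sleep through native nicotinic receptors. Choose it only after confirming inhibition in your cells.

Use three mice to check targeting and inhibition, ideally including activity in vivo at 48 hours. Give the other nine four weeks for expression, then record two baseline, two treatment and three recovery days, counterbalancing CNO and plain water with a week's washout. If daytime inhibition lapses in the pilot, switch to GluCl before injecting the nine.

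Use Cre-negative littermates given the same virus and ligand as controls. They reveal the ligand's own effects on sleep without costing you any Cre mice.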